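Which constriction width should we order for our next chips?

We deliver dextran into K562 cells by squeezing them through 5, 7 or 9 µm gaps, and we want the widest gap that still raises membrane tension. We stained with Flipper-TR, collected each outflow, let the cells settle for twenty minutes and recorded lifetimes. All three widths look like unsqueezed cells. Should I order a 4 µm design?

Best answer: Hold the order, because twenty minutes of settling can erase the response. Repeat with cells stained alive, collecting each outflow straight into paraformaldehyde (4% final, 15 minutes, room temperature). Rinse twice, then settle and image. Stretched cells can keep their longer lifetime through fixation.

Identically fix unsqueezed cells, cells in full-strength PBS and cells still swollen in half-strength PBS. Provided the swollen cells read above their isotonic partners, choose the widest gap that reproducibly exceeds the unsqueezed control. Otherwise, fix sooner before rejecting any width, since this approach has had little testing across cell types.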